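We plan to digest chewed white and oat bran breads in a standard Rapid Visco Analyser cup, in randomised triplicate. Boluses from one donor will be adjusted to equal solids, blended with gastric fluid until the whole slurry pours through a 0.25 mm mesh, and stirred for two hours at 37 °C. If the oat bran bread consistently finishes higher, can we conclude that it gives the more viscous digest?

Best answer: The familiar objection is that breads take up different amounts of saliva, but equalising solids removes that difference in dilution. Chewed food in a smooth cup also brings to mind a mixing problem. A cohesive mass in thin fluid can revolve with the paddle, probably because nothing stationary breaks it. Intact boluses then disperse late and give unrepresentative readings, hence the use of wall baffles with them.

Your samples, however, will all have poured through a fine mesh, so there is no lump for the paddle to carry. Go ahead with the standard cup and paddle. If the difference clearly exceeds the scatter among replicates, you can conclude that the oat bran bread gives a homogenised digest of higher apparent viscosity under these conditions.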